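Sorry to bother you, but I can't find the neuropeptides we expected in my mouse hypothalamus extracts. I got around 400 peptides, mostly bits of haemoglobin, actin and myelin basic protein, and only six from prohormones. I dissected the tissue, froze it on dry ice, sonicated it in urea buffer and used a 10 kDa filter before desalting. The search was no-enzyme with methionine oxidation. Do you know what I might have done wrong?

Most likely it's post-mortem proteolysis, which buries neuropeptides under fragments of abundant proteins within minutes. Your search is also missing some. I'd work in this order:

1. Search the existing data again with variable C-terminal amidation, pyroglutamate and N-terminal acetylation, using a prohormone database alongside the full proteome search. If few new peptides appear, blame the prep.
2. Heat-inactivate the tissue immediately, since freezing only pauses proteases. Use a heat stabiliser or 95 °C water for 10 minutes, then extract in cold 0.25% acetic acid. Drop stored tissue in still frozen, and never heat it in urea, which carbamylates peptides.
3. Rinse the blood off quickly, and prerinse the filter. If larger neuropeptides remain missing, try a 30 kDa filter or acidified methanol extraction.

Fewer actin fragments and more proenkephalin peptides will show it's working.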